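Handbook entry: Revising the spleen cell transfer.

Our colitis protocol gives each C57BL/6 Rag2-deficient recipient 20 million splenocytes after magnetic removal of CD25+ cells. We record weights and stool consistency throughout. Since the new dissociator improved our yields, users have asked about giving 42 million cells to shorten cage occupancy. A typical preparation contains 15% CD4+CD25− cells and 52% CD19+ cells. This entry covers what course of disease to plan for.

Plan for the possibility that most recipients of 42 million will never develop colitis. Although the proportions stay fixed, the larger graft can rebuild regulatory T cells (Tregs), partly by converting conventional cells.

1. Stain the depleted suspension for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable cells injected. This is the most important step because protection depends on absolute numbers. The proposed dose contains 6.3 million CD4+CD25− cells and about 22 million B cells.

2. Check for three ingredients together: roughly 6 million conventional CD4 cells, B cells (10 million suffice), and CD25−Foxp3+ cells (about 1% of CD4 cells suffices). B cells let converted Tregs accumulate, and CD25 beads miss the third population. The proposal probably supplies all three.

3. Keep to about 20 million splenocytes when you want disease. This delivers 3 million CD4+CD25− cells, ordinarily too few to restore control.

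4. If you need additional T cells, remove B cells or purify CD4 cells. Purified CD4 cells still cause colitis at 6–10 million. Excluding Foxp3+ cells with a reporter also removes protection, but deaths can occur before four weeks, so monitor closely.

5. Run any new dose beside the current one and collect colons around day 28. Protected animals can stay well for months, so waiting for humane endpoints may give no answer.

6. Measure Foxp3+ cells among blood CD4 cells on days 14 and 28. Separation may appear at the first bleed. By the second, roughly 3–4% suggests disease and 8–9% suggests protection, although these are not validated cutoffs.

7. Let histology decide. Mice short of converted Tregs can have severe colitis despite weight gain and a reassuring total Treg frequency. Congenic markers let you follow conversion.

The supporting evidence is limited, and intermediate doses are unmapped. Microbiota and depletion efficiency may move the threshold, which is why step 5 is required.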